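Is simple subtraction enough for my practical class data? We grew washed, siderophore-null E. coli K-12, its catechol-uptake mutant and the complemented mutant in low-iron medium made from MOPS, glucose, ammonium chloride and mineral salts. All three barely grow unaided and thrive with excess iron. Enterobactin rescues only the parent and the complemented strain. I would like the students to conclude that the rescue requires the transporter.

Yes, that conclusion holds. An untreated control can mislead when the recipe includes casamino acids, which may contribute catechol-like iron carriers of their own. Your cells get their nitrogen from ammonium and receive no hydrolysate, so that source is absent.

Have the students correct for blanks, then subtract each strain's untreated OD from its OD with enterobactin. A benefit that disappears in the mutant and comes back when the gene is restored shows dependence on the transporter. You can keep your recipe as it is.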